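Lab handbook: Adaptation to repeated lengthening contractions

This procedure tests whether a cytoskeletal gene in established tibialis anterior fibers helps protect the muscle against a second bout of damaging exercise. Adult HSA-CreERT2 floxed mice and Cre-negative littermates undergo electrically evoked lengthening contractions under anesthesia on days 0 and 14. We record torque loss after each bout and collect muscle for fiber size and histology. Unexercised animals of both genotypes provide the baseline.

1. Complete all tamoxifen treatment before the first bout. Dose both genotypes once daily from day −18 to day −14, and never top up. This step matters most because damaging contractions activate satellite cells, whose daughters express the skeletal actin promoter as they mature. Top-ups appear to delete the gene in these cells, probably before fusion, so faulty repair could be mistaken for faulty adaptation of established fibers.

2. Leave the animals unexercised while the drug clears. Two weeks is a cautious allowance that has not been optimized, and stable cytoskeletal proteins may take longer to disappear.

3. Validate the knockout in baseline animals. Exercised tissue contains progenitors, recently acquired nuclei and inflammatory cells, so transcript in a homogenate is no proof of failed induction.

4. Examine specificity 3–7 days after the first bout. Sort myogenic cells with gates that retain differentiating cells, and test for the excised allele alongside vehicle controls. Extend clearance if excision depends on tamoxifen. Do this for each line, because the supporting evidence is limited, comes from overload, and is not consistent across laboratories.

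5. Record how much expression returns. Use in situ hybridization to score transcript within fiber borders. Estimate the intact fraction of myonuclei as 1 − e × N0/N1, with e the baseline recombination efficiency, N0 the nuclei per unexercised fiber and N1 the nuclei per exercised fiber. This will run low if damage has replaced original nuclei. Avoid relying on BrdU in single sections, which misses many fibers that received a cell.

6. Stain for embryonic myosin near day 7, since new fibers largely lose it by day 14. Report size as cross-sectional area, because swelling adds weight.

7. Treat unchanged protection as inconclusive when re-expression is considerable. If masking is a concern, run an additional cohort on uninterrupted tamoxifen and label it a combined fiber and progenitor deletion. A Pax7-CreERT2 cohort helps identify the satellite cell contribution.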